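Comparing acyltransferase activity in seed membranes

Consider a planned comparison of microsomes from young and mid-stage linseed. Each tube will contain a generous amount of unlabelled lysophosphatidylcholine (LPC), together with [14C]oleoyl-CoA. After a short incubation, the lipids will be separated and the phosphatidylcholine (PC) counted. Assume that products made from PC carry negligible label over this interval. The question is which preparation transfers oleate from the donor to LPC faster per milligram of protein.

The amount of LPC needs special care when seed microsomes receive no acyl-CoA and the aim is to weigh transacylation against hydrolysis. In safflower, a large excess of oleoyl-LPC can then give mainly free fatty acid, although the evidence is limited. Here the donor is supplied, and transfer from that donor is the reaction of interest. Excess LPC serves as a plentiful acceptor, and there is no need to match the amount already in the membranes.

Incubate both preparations with identical substrate concentrations, choosing a range in which PC formation is proportional to time and protein. Include heated-membrane blanks, and stop well before either substrate runs out. Separate the lipids by TLC, count the PC, and calculate

activity = (sample dpm − blank dpm)/(donor specific activity × minutes × mg of protein).

With specific activity in dpm/nmol, the result is in nmol per minute per mg. Since negligible label moves beyond PC, adding diacylglycerol to the total would change nothing of consequence. Use the generous LPC dose and compare the two stages by their replicate initial rates.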